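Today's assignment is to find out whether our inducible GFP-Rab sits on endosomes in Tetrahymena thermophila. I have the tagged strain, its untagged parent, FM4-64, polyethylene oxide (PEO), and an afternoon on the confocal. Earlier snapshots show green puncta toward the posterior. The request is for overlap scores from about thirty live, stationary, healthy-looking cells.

Taking the first thirty still cells could mean counting the wrong organelles as endosomes. Mounted Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64, increasingly with time and especially in PEO. If these lack my Rab and contain a fraction f of the dye, its score is multiplied by 1 − f. If they carry the Rab or autofluoresce, it could rise. Those are predictions, as the artifact has not been quantified.

I will induce just enough to see the pattern and reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA. Next I will label for five minutes with 5 µM FM4-64, pellet, resuspend, and mix 1:1 with 6% PEO (900 kDa) immediately before mounting.

My first slide will be a pilot. I will watch for phagosome-sized stained bodies containing smaller vesicles, distinguishing them from ordinary food vacuoles and normal posterior endosome clumps. Then I will fix my exclusion rule and retire later slides before affected cells become common. Endosomal Rabs show overlap within ten minutes, so I can start early and remount often.

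Choosing cells matters most. With GFP hidden so that overlap cannot sway me, I will inspect each cell from top to bottom in the dye channel and accept only those with few or none of these bodies. Masking them is less safe because other trafficking may be disturbed. I will note every rejection and the minutes since mounting.

I will acquire both channels simultaneously in single planes and threshold each separately for bright structures. Each channel's score is its summed intensity where the masks intersect, divided by its summed intensity within its own mask.

Finally, I will plot scores and rejection rates against slide age. If scores drift, I will compare fresh and older mounts at equal times after labeling. I will also compare rejections with the parent, because bodies present from the outset in only one strain may be a phenotype to report.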